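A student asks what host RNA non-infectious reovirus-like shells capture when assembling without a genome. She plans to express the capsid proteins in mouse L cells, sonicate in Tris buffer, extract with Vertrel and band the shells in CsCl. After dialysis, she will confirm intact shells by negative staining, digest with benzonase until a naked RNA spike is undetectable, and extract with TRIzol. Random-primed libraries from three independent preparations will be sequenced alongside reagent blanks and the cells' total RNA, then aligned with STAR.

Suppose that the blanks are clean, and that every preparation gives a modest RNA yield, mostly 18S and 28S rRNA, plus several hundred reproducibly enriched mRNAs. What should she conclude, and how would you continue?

What does an RNA have to do to reach this library? It has to travel with the shell band and survive benzonase. Being inside a shell would achieve that, but we need to consider other routes. Clean blanks make reagent contamination unlikely, and comparison with total RNA argues against simple sampling by abundance. The vanished spike shows that the enzyme worked on free RNA.

However, cellular RNA is rarely naked. Ribosomal RNA is tightly folded and covered with protein, and stretches of mRNA are shielded by ribosomes and other binding proteins. These can survive a digestion that destroys the spike, and random priming will readily recover the fragments. A modest yield dominated by 18S and 28S is therefore just what we might expect from carried-over ribosomal material. Reproducible mRNA enrichment does not settle the matter, because the same purification would favor the same protected complexes each time.

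Does the purification exclude this? Vertrel removes much of the lipid, and CsCl should separate free ribosomes from the lighter shells, which counts in her favor. Yet protein-rich aggregates or material stuck to shell surfaces could still enter the band. If most shells are empty, even a trace could dominate the sequencing while going unnoticed by negative staining. Reagent blanks contain no cell material, so they cannot test this.

She should conclude only that these RNAs copurify with shells and resist digestion. I consider carryover a serious risk, though capture remains possible. We would add two controls. First, we would process matched cells expressing an assembly-defective capsid combination and sequence the same density fraction, using a fixed spike added at extraction to compare absolute amounts. Second, we would digest intact and gently opened shells side by side, using opening conditions that leave ribosomal protection intact. RNA that depends on assembly and becomes sensitive only upon opening would be credible cargo.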